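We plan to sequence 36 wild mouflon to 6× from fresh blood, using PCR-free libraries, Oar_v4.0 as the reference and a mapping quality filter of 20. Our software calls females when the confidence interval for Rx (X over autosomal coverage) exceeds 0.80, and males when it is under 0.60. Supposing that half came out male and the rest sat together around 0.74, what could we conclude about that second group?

Ask first whose data defined normal for your software. A benchmark taken from one class of samples projects that class onto others, so ordinary newcomers can look defective. Surface chemists see this when they predict how much product aluminum will form on one fluorinated liquid by scaling from another. A pure liquid can fall far short, probably because of side reactions or product loss that the scaling ignores.

Your benchmark is human. Wild and domestic sheep processed your way average about 0.74 for females and 0.42 for males, possibly because the reference is incomplete. The software would thus reject normal ewes, and you might blame contamination or mosaicism.

A tight group at 0.74 would support calling them female, and would not itself suggest either problem. Plot all 36 and check for two distinct clusters, the upper nearly twice the lower. Then reset your cutoffs within the gap, starting with a lower 95% bound above 0.65 for XX and an upper bound below 0.50 for XY. Save investigations of mixtures or abnormal chromosomes for animals outside both clusters.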